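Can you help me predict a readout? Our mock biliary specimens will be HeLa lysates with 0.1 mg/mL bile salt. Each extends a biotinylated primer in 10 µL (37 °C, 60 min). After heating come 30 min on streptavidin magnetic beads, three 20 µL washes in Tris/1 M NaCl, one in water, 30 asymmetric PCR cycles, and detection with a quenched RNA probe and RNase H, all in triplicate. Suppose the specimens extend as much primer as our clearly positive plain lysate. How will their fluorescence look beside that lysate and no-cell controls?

I start with what produces the light. RNase H cuts the RNA probe when it is paired with complementary DNA, separating fluorophore from quencher. Fluorescence therefore follows the amount of repeat-bearing strand made by PCR. Since extension is equal by assumption, any difference must arise in capture, amplification or detection.

Could bile salt follow the beads and inhibit the polymerase? At 0.1 mg/mL it is roughly 0.2 mM, or about a microgram in the reaction. That is far too mild to disrupt biotin binding to streptavidin, and the salt has little reason to stick strongly to the beads. If each wash left a generous tenth of the liquid behind, four washes would dilute it roughly ten-thousandfold, to tens of nanomolar. Inhibition would require retention orders of magnitude above that. The water wash also removes most of the NaCl, and any remainder affects the plain lysate equally. Heparin and haemoglobin might be relevant in clinical material, but they haven't been added here.

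Next I ask what would appear with no extension at all. The beads would capture bare primer, which lacks the repeats the probe recognises. I would see background from incomplete quenching, perhaps with a little from primer artefacts, and the no-cell controls would show that too. Lysate ribonuclease could in principle cut the probe directly, but it goes through the same washes, and bile salt gives me no reason to expect more of it.

I expect the mock specimens to be clearly positive, with fluorescence about equal to that of the plain lysate and well above the no-cell controls. Thirty cycles may compress small differences in recovery, which would only bring the two positive readings closer together.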